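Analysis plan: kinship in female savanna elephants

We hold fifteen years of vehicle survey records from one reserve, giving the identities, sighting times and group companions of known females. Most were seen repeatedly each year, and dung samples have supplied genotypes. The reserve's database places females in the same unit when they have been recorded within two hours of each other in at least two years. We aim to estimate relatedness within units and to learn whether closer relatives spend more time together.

An estimate taken straight from the database could understate relatedness within units by combining unrelated families that only gradually joined. It could also mistake two often separated matrilines for one cohesive unit whose members prefer kin. Database links never lapse, and can become too numerous for a search for single bridges to reveal either problem. We will therefore settle membership from yearly records first.

**Yearly structure.** Database units will be provisional, and genotypes will be withheld. Within each unit and well-observed year, we will compute the half-weight index, 2x/(a+b), with x the days two females shared a coordinated group and a and b their respective days identified. We will partition each network by eigenvector modularity, reading values above roughly 0.3 as suggesting subdivision and flagging individuals with absolute eigenvector values under 0.1 as uncertain.

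**Membership.** The deciding evidence will be an annual table of days that subsets spent together and apart. Subsets that progress from separation to sustained, near-constant company will remain distinct units, with their merger dated. Those whose association only fluctuates will be labelled modules of one unit.

**Kinship.** We will test relatedness against shared membership by matrix permutation. In units with all adult females genotyped, we will also test it against periods together divided by periods when both animals were identified, using two-hour and daily periods. Zero denominators will be missing, and pairs of mothers and their dependent calves will be excluded. Modules will be compared with genetic mother-offspring clusters. Any between-unit test will be repeated without merging pairs, since one pair can produce most of a correlation.

**Limits.** This procedure draws on scant evidence from sperm whales, and no validated cutoff separates merger from fluctuation. We will therefore report kinship tests both pooled and split. Small units will give little power, and undivided networks from sparse years will not count as evidence of cohesion.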